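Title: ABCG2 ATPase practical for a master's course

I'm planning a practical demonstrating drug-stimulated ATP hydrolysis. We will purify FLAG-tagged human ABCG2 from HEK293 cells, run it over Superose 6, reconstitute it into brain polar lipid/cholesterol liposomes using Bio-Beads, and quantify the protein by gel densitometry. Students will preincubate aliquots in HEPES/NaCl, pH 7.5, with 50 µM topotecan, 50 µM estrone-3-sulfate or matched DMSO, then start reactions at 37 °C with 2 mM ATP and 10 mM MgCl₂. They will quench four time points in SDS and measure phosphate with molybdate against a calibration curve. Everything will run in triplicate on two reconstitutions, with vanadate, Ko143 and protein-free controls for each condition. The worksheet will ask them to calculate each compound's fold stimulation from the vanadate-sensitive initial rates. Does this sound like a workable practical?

For students to see stimulation, the transporter needs a basal rate that leaves room for an increase. ABCG2 can respond poorly in detergent, but reconstitution into cholesterol-containing liposomes provides a suitable environment for substrate-coupled hydrolysis. Topotecan and estrone-3-sulfate are both transported substrates, and 50 µM is a reasonable concentration for each. Their effects may be modest and unequal, but the worksheet asks students to measure the stimulation without requiring a particular value.

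I next wonder about interference with phosphate detection. Topotecan absorbs mainly in the near ultraviolet and violet, far from where molybdenum blue is read, and estrone-3-sulfate contributes no phosphate. HEPES avoids buffer background, while phospholipid phosphorus stays bound without harsh digestion. ATP can hydrolyse slowly in acidic reagent, but the protein-free controls and vanadate subtraction account for that. SDS both stops the enzyme and dissolves the liposomes, limiting turbidity.

Mixed protein orientation could reduce the apparent specific activity, because transporters with their nucleotide-binding domains inside cannot reach the added ATP. That fraction is the same across aliquots of one reconstitution, so it cancels in the fold stimulation, as does any densitometry error. Contaminating ATPases might also be sensitive to vanadate, but affinity purification and size exclusion make a large contribution unlikely, and Ko143 independently shows whether the activity belongs to ABCG2.

Finally, I consider whether the rates will stay linear. With 2 mM ATP and excess magnesium, using roughly a tenth of the nucleotide releases about 200 µM phosphate, which is readily measurable. Four time points should reveal any curvature from ATP depletion or ADP accumulation. The small internal volume of the vesicles makes substantial depletion of external drug unlikely, and matched DMSO covers solvent effects.

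I would run the practical as planned. I am fairly confident that it will give interpretable fold stimulations, and the risk of a misleading result looks low with the controls already included.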